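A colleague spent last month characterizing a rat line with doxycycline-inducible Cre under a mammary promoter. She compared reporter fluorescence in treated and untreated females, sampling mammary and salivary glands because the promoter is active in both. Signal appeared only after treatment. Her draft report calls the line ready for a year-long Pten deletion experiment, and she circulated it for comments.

The report clears only two tissues. Cre can leak where its promoter gives no hint, and growth-promoting mutations amplify that permanent change. In Pax8rtTA;TetOCre mice, a clean oviduct can conceal drug-independent thymic recombination that becomes deadly with RB family inactivation. Her rats may differ, so she should examine places where Pten loss causes disease, including thymus, lymph nodes, uterus and thyroid, particularly in untreated animals. She should score labeling within each susceptible cell type. Any positive site warrants a small Pten pilot, with and without doxycycline, alongside Cre-negative littermates.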